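## Low penicillin can hide inhibitor activity

When you screen microbial isolates for β-lactamase inhibitors by restoring penicillin's action against a resistant lawn, the penicillin dose can affect which isolates look active. In the agar plug assay on Klebsiella pneumoniae ATCC 15380, the usual 6 µg/mL penicillin G detects clavulanic acid from Streptomyces clavuligerus. Soy agar plugs of Streptomyces pratensis ATCC 33331, however, give zones mainly at 60 µg/mL. This strain inhibits β-lactamase but makes no detectable clavulanic acid. A screen run only at 6 µg/mL could score such an isolate as negative, even while the S. clavuligerus control works well.

## Why the dose might matter

One possible explanation is that a weak or scarce inhibitor leaves enough active enzyme to protect the lawn at 6 µg/mL but not at 60. Alternatively, the effect may reflect this particular inhibitor's stability, uptake or kinetics.

## Reading plates at three doses

Put plugs from the same culture on matched plates containing 0, 6 and 60 µg/mL penicillin G. Check that the lawn grows evenly at 60 µg/mL and that sterile plugs give no zone.

- A zone only at 60 µg/mL marks a candidate that the usual dose misses.
- Zones at 6 and 60 µg/mL, with none at 0, mark a candidate that the usual dose detects.
- A zone without penicillin indicates antibacterial activity, which may mask an inhibitor.
- No zones means that activity was not detected under these conditions. Even S. pratensis is negative in broth and on some agars. On soy agar, its activity peaks around day 8 and is undetectable by day 12.

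Confirm candidates by testing whether their methanol extracts block nitrocefin hydrolysis by cell-free enzyme while methanol alone does not.

## How far the benefit reaches

The higher dose improves detection of S. pratensis, but it will not necessarily add hits in every collection. Related isolates can give zones at both doses without making detectable clavulanic acid, though an antibiotic they produce may contribute. Don't assume that the benefit carries over to other indicators, enzymes or inhibitors. If you are looking for small amounts of clavulanic acid itself, check first with a dilution series at both doses.

## When 6 µg/mL is enough

The usual dose is adequate for detecting clavulanic acid from wild-type S. clavuligerus. Any isolate with a clear zone at 6 µg/mL and none without penicillin is already a candidate and needs no retest at 60. Before scoring an isolate as negative, test it at 0, 6 and 60 µg/mL.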